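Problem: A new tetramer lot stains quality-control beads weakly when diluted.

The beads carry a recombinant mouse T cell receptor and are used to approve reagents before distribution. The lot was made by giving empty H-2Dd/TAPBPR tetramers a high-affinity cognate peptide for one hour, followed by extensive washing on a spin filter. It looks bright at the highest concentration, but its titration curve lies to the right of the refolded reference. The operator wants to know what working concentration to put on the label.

Labelling this lot with a higher working concentration would pass off a probably half-finished reagent as a weak one. Even tight-binding peptides displace TAPBPR slowly from H-2Dd, and filters cannot remove chaperone that is still attached. Expect this to raise the half-maximal staining concentration roughly two- to threefold, although that estimate rests on one peptide.

Reload overnight at 4 °C with a tenfold molar excess of peptide over MHC monomer, then wash again. On SDS-PAGE, confirm that the 45–50 kDa TAPBPR band visible in a no-peptide control has disappeared. Repeat the bead titration before labelling.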